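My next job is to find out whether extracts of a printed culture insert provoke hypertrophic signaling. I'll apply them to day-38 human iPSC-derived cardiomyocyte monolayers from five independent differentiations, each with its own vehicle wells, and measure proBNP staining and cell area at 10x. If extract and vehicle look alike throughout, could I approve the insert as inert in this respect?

Batch variation is what everyone will ask about, and five internally controlled differentiations cover it. What bothers me is that approval rests on not seeing a particular end product. A process can run without yielding the product that an assay waits for. I remember the autophagy reporter in amoebae that gets cut but releases no free GFP, because GFP stays attached to its red partner. Scoring that band makes active cells look idle.

Here I'd be waiting for stored peptide and bigger cells. A leached chemical might induce the genes without delivering either, and I'd approve an insert that shifts the baseline of our later experiments.

These cardiomyocytes can raise NPPA or NPPB mRNA two- to fivefold with no detectable change in proBNP or shape. Even endothelin-1 needn't enlarge them. I'll therefore let 24-hour qPCR of both genes decide, with endothelin-1 as the strong control and 10 nM bryostatin-1 as the moderate one. Approval will need both controls to respond and both upper confidence limits to fall below threshold, provisionally 1.5-fold until I know the vehicle variability.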